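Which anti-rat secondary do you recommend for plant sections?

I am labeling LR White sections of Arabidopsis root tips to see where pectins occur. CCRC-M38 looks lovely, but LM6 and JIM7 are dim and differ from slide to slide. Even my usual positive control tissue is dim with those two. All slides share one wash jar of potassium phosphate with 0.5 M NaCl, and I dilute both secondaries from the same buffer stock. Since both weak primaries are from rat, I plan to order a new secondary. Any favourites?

Test the salt before ordering. Half-molar NaCl works for mouse CCRC antibodies but can make rat LM and JIM antibodies bind erratically, which mimics a dead anti-rat secondary. Your control went through the same jar, so it cannot distinguish the two explanations.

Make 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl (5.84 g/L). Use it for all LM6 and JIM7 washes **and for diluting the secondary**. I would also use it for the block and primaries, to be safe. Leave CCRC-M38 on its own slides at 500 mM.

Run replicate adjacent sections in the old and new buffers, keeping antibody lots, dilutions, timing and exposure identical. Put positive tissue and no-primary controls in each, because low salt can add background.

If specific signal returns, redo your labeling at 100 mM. If the positive tissue stays dim in both, then check the secondary and primaries. If only your roots stay dim at 100 mM, they have few accessible epitopes.

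This is bench experience without a formal titration behind it, so let your paired slides decide.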